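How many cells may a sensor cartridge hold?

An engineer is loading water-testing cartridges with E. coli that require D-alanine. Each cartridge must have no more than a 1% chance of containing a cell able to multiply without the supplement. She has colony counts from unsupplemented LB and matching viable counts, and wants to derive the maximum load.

D-alanine builds the wall, so escapees may be fragile and burst on LB. If N cells contain escapees at frequency f, and a fraction s form colonies, the expected count is Nfs. Plating therefore estimates fs.

For load L, requiring 1 − exp(−fL) ≤ 0.01 gives a maximum near 0.01/f. Substituting fs inflates this by 1/s, possibly tenfold, although evidence covers few strains.

Replication cannot reveal s. Plate the same cultures on LB and osmoprotective brain-heart infusion agar containing 100 g/L sucrose and 5 mM magnesium sulfate, and use the higher confirmed frequency's upper confidence limit for f.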